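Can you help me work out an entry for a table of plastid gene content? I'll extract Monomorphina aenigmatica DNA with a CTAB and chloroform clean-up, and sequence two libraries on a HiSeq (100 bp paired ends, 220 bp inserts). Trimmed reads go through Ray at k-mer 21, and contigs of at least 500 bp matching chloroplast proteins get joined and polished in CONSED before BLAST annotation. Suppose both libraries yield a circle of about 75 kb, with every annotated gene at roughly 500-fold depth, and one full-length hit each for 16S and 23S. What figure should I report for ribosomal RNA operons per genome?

An assembler using 21-mers and 220 bp inserts cannot separate near-identical repeats several kilobases long, so tandem ribosomal RNA operons could merge into one sequence, and a single BLAST hit would not settle the count. However, reads from every copy would then pile onto that sequence. Two collapsed operons would give roughly 1,000-fold depth and three roughly 1,500-fold, against 500-fold for single-copy genes.

In your case, 16S and 23S sit at about 500-fold like all the other genes, and both libraries give the same circle, so there is no sign of a hidden copy. Report one ribosomal RNA operon per plastid genome.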